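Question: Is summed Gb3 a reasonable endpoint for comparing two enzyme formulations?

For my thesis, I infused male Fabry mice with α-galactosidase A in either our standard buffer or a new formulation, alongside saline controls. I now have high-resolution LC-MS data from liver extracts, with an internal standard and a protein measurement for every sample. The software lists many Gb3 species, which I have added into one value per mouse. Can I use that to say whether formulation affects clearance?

Best answer: Infused α-galactosidase A leaves Gb3 with one or two extra ceramide hydroxyls almost unchanged, so the usefulness of a total depends on whether the tissue contains those species. Fabry mouse kidney does. There they form a persistent background that drags treatment ratios toward one, and you would need to quantify all three classes, compare formulations on the non-hydroxylated sum and list the hydroxylated classes alongside it.

You measured liver, where those species are essentially absent and an adequate dose can remove nearly all the stored Gb3. Your single value per mouse is a suitable endpoint, and splitting it by hydroxylation would gain you nothing.

Go ahead and quantify each species against the internal standard, divide by protein and add them up. Calculate percent remaining as 100 × treated/saline. To compare formulations, take the logarithm of each mouse's total, find the difference between group means and its confidence interval, and back-transform to get a ratio. If both formulations have driven liver Gb3 down to baseline, you will need a smaller dose to tell them apart.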